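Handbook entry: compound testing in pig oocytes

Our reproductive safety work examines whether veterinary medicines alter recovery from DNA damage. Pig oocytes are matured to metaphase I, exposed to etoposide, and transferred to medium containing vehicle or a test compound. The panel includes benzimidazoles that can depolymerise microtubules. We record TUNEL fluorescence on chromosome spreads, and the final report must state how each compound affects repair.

1. Examine bivalent structure in oocytes that were damaged and then recovered in the compound, before comparing fluorescence. In mouse oocytes, damage followed by recovery in nocodazole disorganises bivalents and lowers TUNEL despite persistent breaks, probably by restricting enzyme access. For pigs and other drugs, this is a possibility that needs testing.

2. Include undamaged, freshly damaged and recovered groups, with and without compound. Never approve the assay from compound-only or freshly damaged samples, because both can pass when recovered samples would fail.

3. Record the fractions of cruciform bivalents and normal SMC3 and SMC4 axes. Groups that differ structurally may not label equally. Where structure is preserved, TUNEL remains useful.

4. Run alkaline comets on reserved oocytes, because lysis removes the dependence on access. Add neutral comets for double-strand claims, since alkaline conditions also reveal single-strand lesions.

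5. Compute (recovered − undamaged)/(freshly damaged − undamaged) per assay and replicate, so that both express the fraction remaining.

6. Report enhanced repair only when comets agree. Report faint TUNEL with disordered bivalents and lasting tails as missed damage, or a harmful compound could appear protective.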